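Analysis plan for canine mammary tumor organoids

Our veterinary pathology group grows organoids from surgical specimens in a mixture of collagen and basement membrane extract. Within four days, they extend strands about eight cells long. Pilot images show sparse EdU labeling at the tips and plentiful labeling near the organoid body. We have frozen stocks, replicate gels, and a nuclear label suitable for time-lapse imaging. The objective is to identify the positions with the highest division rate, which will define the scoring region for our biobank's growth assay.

The scoring region will be chosen from mitoses. Cells in invading strands can complete S phase behind the front and move forward in G2, so choosing by EdU could exclude the positions that divide most. Findings vary among laboratories, and we will test whether this happens in dog tissue.

**Phase scoring.** At each rank from the tip, we will identify S by EdU, M by phospho-histone H3, G2 by cytoplasmic cyclin B1 without phospho-histone H3, and cycling cells by Ki-67. We will avoid two-color FUCCI, since opposing S and G2 gradients can cancel within one color.

**Primary analysis.** We will report G2/S and M/Ki-67 beside the raw fractions. Both ratios should be constant if cells stay in place and phase durations are uniform. An increase toward the tip will suggest drift, even if quiescent leaders flatten the raw profiles. Raw mitotic fractions will provide the predicted divisions per cell.

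**G2 age.** Gels will receive EdU for 15, 30, 60, or 120 minutes and be fixed at once. Labeled G2 cells left S during the pulse, and unlabeled ones left earlier. Drift predicts that the youngest follow the S profile while the oldest gather in front. Late S cells may contaminate the youngest group.

**Live confirmation.** Divisions per cell-hour will distinguish frequent mitosis from prolonged mitosis. We will align roughly a hundred tracks backward from division and average signed velocity relative to the moving tip, since individual tracks and unsigned speeds obscure drift. Forward movement should be largely confined to G2.

**Sufficiency.** Each phase fraction will follow ∂ρ/∂t = D∂²ρ/∂x² − ∂(Vρ)/∂x + entry − exit, with x measured from the tip and two daughters per mitosis. Tracks will supply diffusivity D and velocity V, with an added negative velocity for G2. We will take transition rates from phase durations, fit cycle entry to the S profile, and compare predicted with observed mitoses.

**Decision.** If tips divide most often, we will score them regardless of their EdU labeling.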